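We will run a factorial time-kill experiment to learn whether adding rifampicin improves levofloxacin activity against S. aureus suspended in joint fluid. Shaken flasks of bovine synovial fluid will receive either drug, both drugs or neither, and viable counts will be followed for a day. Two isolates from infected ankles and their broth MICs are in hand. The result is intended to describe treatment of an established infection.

Aggregate size at dosing will be a design factor. Joint fluid can carry microscopic aggregates or visible clumps, and one arbitrary preincubation could reveal a benefit that applies to only one of them.

1. We will define two targets: most cells in 5–30 µm aggregates with nothing visible, and clumps apparent to the eye. The smaller range rests on sparse patient evidence, so we will check it against aspirates if any become available. Poor killing will not be a readiness criterion, because that would predetermine the outcome.

2. We will pilot every isolate and fluid lot in the final flasks at 10^5 CFU/ml, 37°C and 200 rpm. The targets are expected at approximately 6 and 9 hours, but laboratories differ, and clumping can begin within 1–2 hours. Before, at and after 6 hours, we will inspect whole flasks and measure each aggregate's widest span by SYTO 9 confocal microscopy.

3. On reaching its target, each culture will receive an equal volume of double-strength drug in synovial fluid. Flasks assigned to the microscopic target that show clumps will be restarted with less incubation.

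4. Parallel flasks will be counted at dosing, after 5 minutes of bath sonication and 30 minutes of proteinase K (100 µg/ml, 37°C). Gram staining will confirm dispersal, and a resazurin standard curve will cross-check the counts.

5. Comparators matched to those loads will be broth cultures and synovial fluid dosed at inoculation, the latter representing prophylaxis.

6. Separate flasks will be harvested at 4, 8 and 24 hours, washed, dispersed and plated. A three-log fall from the dosing count will count as bactericidal.

7. For each size, we will estimate the combination's 24-hour log kill minus that of the better single drug, with a confidence interval from independent runs.

We will claim a general benefit only if it appears at both sizes. Conclusions will not extend to other species or implant-attached biofilm.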